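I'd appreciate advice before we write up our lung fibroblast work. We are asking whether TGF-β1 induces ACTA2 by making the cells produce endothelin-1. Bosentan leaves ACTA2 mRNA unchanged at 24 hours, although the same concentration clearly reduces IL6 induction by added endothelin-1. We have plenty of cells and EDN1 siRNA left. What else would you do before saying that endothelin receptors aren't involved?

You need to see bosentan prevent endothelin-1 from inducing ACTA2. IL6 may require much more ligand, so it could drop while ACTA2 remains saturated by whatever signaling persists.

Begin with 24-hour endothelin-1 curves for both transcripts, diluting until ACTA2 induction disappears. Bosentan is competitive, so ligand at L acts like L/(1 + B/K), where B is the bosentan concentration and K its dissociation constant. If T is the highest dose that leaves ACTA2 near baseline, you need B of at least K(L/T − 1).

Confirm that estimate by titrating bosentan against a challenge that fully induces ACTA2 and covers plausible local exposure. Take a nontoxic concentration that nearly eliminates the ACTA2 response, then rerun vehicle, TGF-β1 and endothelin-1 with and without it.

Use your siRNA alongside, measuring peptide in lysate and medium, since a small remainder could suffice.

If TGF-β1 remains fully effective while that control is blocked, your claim is supported under these conditions. Otherwise, say that blockade was unverified and an endothelin contribution remains possible.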